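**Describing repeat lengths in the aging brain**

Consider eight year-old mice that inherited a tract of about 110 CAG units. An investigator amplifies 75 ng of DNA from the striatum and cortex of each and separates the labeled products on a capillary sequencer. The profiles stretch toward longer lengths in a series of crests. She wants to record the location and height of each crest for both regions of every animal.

A crest should be recorded together with evidence that it recurs. Although 75 ng supplies about 10,000 genomes, a second PCR can place crests differently and alter their heights, possibly because few long templates amplify. One trace therefore overstates precision, and reinjecting it tests only the instrument.

Begin with about eight reactions on a few representative extracts. This local check matters because the effect has been little studied. Then amplify both regions of every animal at least three to five times, running each product separately. If the pilot standard deviation is s, a standard error of d requires (s/d)² reactions.

Take the inherited length and baseline width from early tail DNA. Normalize each profile by area, and fit Gaussians to its envelope until about 98% is explained. Match components across reactions within a tolerance well below their spacing.

For each crest, tabulate mean position, height and area, their standard deviations, and the fraction of reactions containing it. Flag sporadic crests, and check whether doubtful ones stay put with threefold more DNA. When few persist, present the averaged distribution and expanded fraction.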